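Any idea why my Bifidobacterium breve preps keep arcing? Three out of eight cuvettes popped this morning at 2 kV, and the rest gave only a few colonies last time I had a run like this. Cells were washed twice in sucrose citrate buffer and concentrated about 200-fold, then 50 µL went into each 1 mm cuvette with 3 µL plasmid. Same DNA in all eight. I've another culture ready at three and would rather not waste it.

Most likely the cell suspension is still too conductive. Two washes can leave a fair amount of medium in a 200-fold concentrate, and 2 kV across 1 mm is 20 kV/cm, so small differences between cuvettes decide which ones pop. The same DNA in all eight makes it a less likely sole cause, though its salt could be contributing.

For the three o'clock culture, harvest at OD600 around 0.5 to 0.7 and wash four times in a generous volume of ice-cold buffer, resuspending fully and removing all the supernatant. Check the buffer beforehand: the usual recipe is 0.5 M sucrose with just 1 mM ammonium citrate, at about pH 6. Concentrate 100-fold and use 1 µL of plasmid, ideally 200 to 500 ng in water. Use fresh, chilled cuvettes, tap out bubbles and wipe the outsides dry. Start at 1.5 kV, 25 µF and 200 Ω, or use 2 mm cuvettes with about 100 µL at 2 to 2.5 kV.

You can locate the problem with three test pulses: buffer alone and buffer plus DNA now, then cells alone before committing the batch. Expect roughly 4 to 5 ms. An arc or a clearly shorter time constant points to whatever you just added. If it's the buffer, remake it, and if it's the DNA, drop-dialyse it for 20 minutes. If it's the cells, wash again and dilute twofold, using citrate-free 0.5 M sucrose with 10% glycerol if necessary.

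The low colony counts could share this cause, but B. breve also dislikes oxygen, so work quickly. Have warm, prereduced MRS with 0.05% cysteine ready, add 1 mL immediately after pulsing, and recover anaerobically for two to three hours. Plate a little without antibiotic too. If pulses are clean and survival is good but transformants stay scarce, suspect restriction, and try plasmid isolated from the same strain or a suitably methylating host.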